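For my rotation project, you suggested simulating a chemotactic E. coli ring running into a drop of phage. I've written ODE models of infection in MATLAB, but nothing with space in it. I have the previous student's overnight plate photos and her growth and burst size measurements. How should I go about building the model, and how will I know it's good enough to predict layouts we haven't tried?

I'd build a small reaction-diffusion model, adding one piece at a time, and judge it on layouts you haven't fitted.

1. Start without phage, with separate fields for bacteria, nutrient and a consumed attractant, since merging the last two can artificially straighten sector edges. Give the bacteria Monod growth, diffusion and Keller-Segel drift up the attractant gradient. Try diffusion coefficients near 50 µm²/s for cells and 800 µm²/s for solutes.
2. Solve this in one radial dimension. Dividing space into cells turns it into ODEs that ode15s can handle. Tune chemotactic strength to match ring speed, which needs a fresh time-lapse because endpoint photos confound speed and lag.
3. Add your infection equations, using her growth rate and burst size, and reduce lysis rate and burst size as nutrient falls. Use about 1/CV² infected stages, where CV is the latent period's coefficient of variation, because one stage can wrongly keep sectors widening. Measure adsorption and latency if they're missing. Let infected cells swim, since they carry the phage, which barely diffuse.
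4. Move to two dimensions with finite volumes, upwind drift and no-flux walls. Start at 100 µm spacing and halve it until the sector shape stops changing.
5. Fit the remaining parameters to some single-drop photos, saving the others for testing. Also test against a two-day time-lapse on a 24 cm plate. A sector still widening overnight can later narrow to a thin travelling infection as unconsumed attractant draws its flanks inward.

Then predict a new drop distance, a tenfold titre change and two neighbouring drops before running each in triplicate. The model is good enough when errors in sector width over time are comparable to plate-to-plate scatter, and predictions survive varying the uncertain parameters over plausible ranges.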